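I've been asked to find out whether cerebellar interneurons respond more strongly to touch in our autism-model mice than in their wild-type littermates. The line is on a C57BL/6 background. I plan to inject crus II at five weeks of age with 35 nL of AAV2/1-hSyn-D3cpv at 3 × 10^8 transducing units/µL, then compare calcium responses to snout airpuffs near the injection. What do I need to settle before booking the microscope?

Most people would book three weeks after injection, but I could then be comparing survivors. These interneurons are ready by days 3–4 and usable until about day 6. Their axons then bleb and cells die. That damage has been seen but not measured, so I can't say how much it would distort a genotype difference.

I need a pilot of our batch first, and I'll cover both genotypes. Two or three mice get the working dose, and two or three get a tenfold dilution. I'll check stacks for blebs and missing cells every 2–3 days, from day 3 until three days past our usual finish.

An undamaged working dose means I can wait as usual. If only the dilution stays healthy and is bright enough, I'll use it. Otherwise, I'll give 15% D-mannitol in PBS (30 mL/kg, intraperitoneally) 15 minutes before the virus and mount windows 24 hours later, which buys until about day 12.

My provisional schedule, still untried, is to habituate before surgery, image both genotypes on matched days from day 4, and finish by day 10.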